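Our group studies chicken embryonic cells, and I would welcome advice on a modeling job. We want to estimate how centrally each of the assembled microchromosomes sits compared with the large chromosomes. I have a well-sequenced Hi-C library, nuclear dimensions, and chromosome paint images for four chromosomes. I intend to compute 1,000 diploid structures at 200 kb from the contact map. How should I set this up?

Give contacts between chromosomes their own threshold, and take it to roughly 0.002. The tempting choice of around 0.01 removes a vast number of weak contacts that jointly decide which chromosomes end up central, and 0.008 is still too high. Keep a pair even if only two structures will carry it.

Load the strongest contacts first. Each time you lower the threshold, cycle between allocating contacts to structures and refining coordinates until the fit settles. Continue to the target however few violations you see, since that score ignores everything you excluded.

Run several random seeds, and examine radial profiles and A/B segregation at the last few thresholds. Movement beyond the variation among seeds shows continuing threshold dependence. Reserve your paints for validation. If interchromosomal reads prove scarce, seek lamin DamID and additional FISH data as restraints.

The recommended value derives from noise-free simulation with one modeling package. With different software or finer bins, simulate a map from a known population, reconstruct it in triplicate at several thresholds, and adopt one that restores its radial profiles.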